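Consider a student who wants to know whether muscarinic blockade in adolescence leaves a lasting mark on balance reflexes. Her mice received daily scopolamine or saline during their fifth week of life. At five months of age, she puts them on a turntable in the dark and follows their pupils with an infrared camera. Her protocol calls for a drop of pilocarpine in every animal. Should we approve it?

Ask what is occupying the iris receptors on recording day. While scopolamine is active, it blocks the muscarinic receptors that pilocarpine needs, and we would add brimonidine/timolol in every group to ease the dilator's pull. But these animals had their last injection months ago, and the drug has long since cleared. Pilocarpine should constrict their pupils normally, so adding brimonidine would risk sedation for no reason. We approve the protocol. She gives both groups the same pilocarpine drop, calibrates for pupil size and compares their gains.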